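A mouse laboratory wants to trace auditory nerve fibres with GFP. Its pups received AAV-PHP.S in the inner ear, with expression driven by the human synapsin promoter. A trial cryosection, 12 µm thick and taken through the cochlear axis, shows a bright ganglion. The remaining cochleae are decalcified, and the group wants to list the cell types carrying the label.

Expression depends on delivered copies and activity per copy, so abundant vector could overcome promoter selectivity. Most inner hair cells can be labelled in neonatally injected gerbils; mice need checking.

Cells sampled roughly equal captured row length divided by cell spacing. With spacing near 10 µm, a 12 µm crosscut captures about one, while 200 µm of row captures twenty.

Therefore, cut 220 µm sections perpendicular to the modiolus, keeping rows with their neurons. Stain for GFP, calretinin (hair cells) and parvalbumin (neurons), clear, image, and calculate positive/total for each population.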